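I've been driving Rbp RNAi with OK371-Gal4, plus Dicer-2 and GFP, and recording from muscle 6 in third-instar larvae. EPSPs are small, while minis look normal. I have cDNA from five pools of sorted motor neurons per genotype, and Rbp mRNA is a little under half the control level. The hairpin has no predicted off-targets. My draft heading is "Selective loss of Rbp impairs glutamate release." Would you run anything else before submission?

Yes, run unc-13 on that cDNA, followed by cac and Rim. Sustained Rbp RNAi can roughly halve unc-13 mRNA and remove nearly as much synaptic Unc-13A as direct knockdown. That alone could shrink your EPSPs, despite a clean off-target prediction.

Keep "selective" only if each partner's confidence interval rules out a meaningful drop. If unc-13 falls, stain for Unc-13A within Brp puncta and describe a combined perturbation. Its share of the defect is unproven, so restore it in the knockdown before assigning the phenotype to Rbp alone.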